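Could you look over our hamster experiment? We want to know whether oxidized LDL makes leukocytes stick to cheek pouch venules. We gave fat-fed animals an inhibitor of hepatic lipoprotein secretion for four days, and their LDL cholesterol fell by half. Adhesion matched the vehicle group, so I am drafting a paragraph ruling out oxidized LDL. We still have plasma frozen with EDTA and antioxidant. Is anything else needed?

First establish whether exposure fell. Total oxidized LDL is roughly LDL concentration multiplied by oxidation per particle, so doubled oxidation would cancel your halving. Limited mouse evidence suggests this can happen, and hamsters need their own check.

Assay equal plasma volumes with E06, an antibody against oxidized phospholipids, alongside apolipoprotein B and native and oxidized LDL standards. Require E06 per mL to drop by more than assay error and vehicle variation. If it has not, your adhesion result cannot exclude oxidized LDL. Repeat with an intervention that also reduces oxidation.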